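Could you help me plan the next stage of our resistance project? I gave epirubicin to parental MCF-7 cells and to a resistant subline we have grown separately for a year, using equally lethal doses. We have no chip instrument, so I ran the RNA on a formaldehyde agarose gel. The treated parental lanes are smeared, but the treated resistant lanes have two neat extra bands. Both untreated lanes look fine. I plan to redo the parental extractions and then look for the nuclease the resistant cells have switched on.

Test both lines for Mycoplasma by PCR first, sampling the cultures behind this gel. Your parental smear may be the normal response, since chemotherapy generally breaks rRNA into diffuse fragments. Neat bands can arise when treated cells are infected, whichever instrument separates the RNA. A year apart is ample time for one line to become contaminated, and its untreated lane could still look fine.

If either line is positive, replace it with a clean vial or cure and retest it, then repeat the comparison. Should the resistant line now smear too, infection is the likely explanation for the difference. Start the nuclease search only if its bands remain in verified clean cells. Appearance cannot decide this, because apoptosis can also give bands and we don't know how widely the infection effect applies.

To check the parental smear, prepare several doses and harvest times alongside untreated cells. If the controls stay intact and smearing rises with exposure, your extraction is unlikely to be at fault. Include that diffuse signal in any densitometry.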